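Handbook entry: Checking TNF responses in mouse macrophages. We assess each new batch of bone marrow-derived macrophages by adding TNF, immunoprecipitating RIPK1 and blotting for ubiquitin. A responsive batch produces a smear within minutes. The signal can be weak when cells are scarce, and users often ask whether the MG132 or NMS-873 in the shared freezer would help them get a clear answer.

1. Leave both drugs out initially. Pretreatment with either a proteasome or a p97 inhibitor can suppress induced ubiquitylation, probably because old conjugates hold the ubiquitin needed for new ones. A good batch could then look unresponsive.
2. Sample at 0, 5, 15 and 30 minutes into denaturing buffer. This locates the peak and stops deubiquitylases.
3. If a drug seems necessary, compare vehicle, pretreatment and addition together with TNF. Simultaneous addition is unproven, so it must outperform vehicle to earn a place.
4. Run every condition without TNF too, since the drugs may raise basal conjugates. Calculate ubiquitin signal divided by recovered RIPK1, relative to unstimulated vehicle. Recovering more protein does not establish more modification.
5. Probe another induced substrate, such as ubiquitylated IκBα, along with free ubiquitin. Losing both suggests a general shortage.

This precaution comes from UV responses in human cells, and findings vary among labs. Use step 3 to check it in macrophages before rejecting any drug-treated batch.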